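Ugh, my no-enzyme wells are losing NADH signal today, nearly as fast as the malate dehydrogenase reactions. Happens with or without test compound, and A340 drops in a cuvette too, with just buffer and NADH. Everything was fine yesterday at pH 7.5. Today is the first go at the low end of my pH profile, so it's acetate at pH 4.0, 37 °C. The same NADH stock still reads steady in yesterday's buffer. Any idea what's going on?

Your NADH is almost certainly being destroyed by the acid. It undergoes acid-catalysed hydration and loses its 340 nm absorbance, which is rapid at pH 4.0 and 37 °C. Your stock is fine, as its stability at pH 7.5 shows.

- Find your usable range by following NADH alone for five minutes at pH 4.0, 4.5, 5.0, 5.5 and 6.0. Decay should slow sharply as pH rises.

- Keep the stock at about pH 8 and add NADH last, then use the first 30 to 60 seconds. Subtract an identically timed no-enzyme blank at every pH.

- Add more enzyme, aiming for at least five times the blank rate, and check that the corrected rate doubles when the enzyme does.

- Try less acetate, around 20 mM with salt to maintain ionic strength, since buffer acids also catalyse decay. Working at 25 °C helps too, provided you run the whole profile there.

With the blank so close to the full reaction, there may be very little MDH activity at pH 4.0. Hold some enzyme at that pH for the assay duration, then dilute and assay it at pH 7.5. If activity doesn't return, you are measuring inactivation. In that case, or if the blank still dominates, end the profile at around pH 5 to 5.5.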